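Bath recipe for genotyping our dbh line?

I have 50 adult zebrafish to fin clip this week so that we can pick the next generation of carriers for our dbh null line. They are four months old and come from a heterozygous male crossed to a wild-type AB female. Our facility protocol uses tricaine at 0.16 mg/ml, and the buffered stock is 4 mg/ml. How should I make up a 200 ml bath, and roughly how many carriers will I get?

Changing the dose on seeing "dbh" would slow your inductions for no benefit. The concern with this line applies to adult homozygotes, which often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml, according to one laboratory's experience. That is why untyped adults from two carriers should all get half strength from the first fish.

Your fish have a wild-type mother, so each is either heterozygous or wild type. No problem has been reported in heterozygotes, and you can follow your facility protocol.

You need 0.16 × 200 / 4 = 8 ml of stock and 192 ml of system water. Clip each fish when it has lost its balance and no longer reacts to a gentle pinch, with its gills still moving regularly. Transfer it to fresh water and see that it swims normally. Expect about 25 carriers, with a standard deviation of roughly 3.5.

Carriers are also the best fish for maintaining the line, since homozygotes sometimes die during or soon after mating. If you later incross them, write the lower dose on the offspring's tank card.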